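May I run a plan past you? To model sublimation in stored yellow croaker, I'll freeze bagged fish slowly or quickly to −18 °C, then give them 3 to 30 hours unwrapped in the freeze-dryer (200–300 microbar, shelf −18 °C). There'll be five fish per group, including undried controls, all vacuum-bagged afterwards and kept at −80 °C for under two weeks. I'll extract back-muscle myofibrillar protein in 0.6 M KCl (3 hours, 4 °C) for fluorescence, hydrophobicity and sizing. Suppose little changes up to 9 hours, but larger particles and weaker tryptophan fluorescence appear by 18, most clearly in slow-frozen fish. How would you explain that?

Follow a myosin molecule in your fish's back muscle. During freezing, water leaves its surroundings to form ice, crowding it among its neighbours in concentrated salts. Slow freezing makes larger, mostly extracellular crystals, so it is squeezed harder and its fibre is more damaged. In the dryer, it initially notices little, because the sublimation front must work inward from the surface and evaporation keeps it cold. Once the front passes, it begins losing its remaining hydration water, exposes hydrophobic patches and sticks to adjacent molecules. Coarse ice leaves wider channels for vapour, so this should happen sooner in slow-frozen fish.

Could it be oxidising during those hours instead? Disulfide formation and tryptophan oxidation could give similar readings, but they need an oxidant. At 200–300 microbar, even pure air would supply only about a four-thousandth of atmospheric oxygen pressure, and much of the gas will be water vapour. With the tissue at or below roughly −18 °C for just 30 hours, oxidation is unlikely to compete with dehydration.

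What about afterwards? The molecule meets air briefly on unloading, then sits vacuum-bagged at −80 °C, where little happens in two weeks. Three hours in cold KCl rehydrates it and may undo loose associations, but should not erase substantial unfolding or aggregation, and the controls receive the same extraction. The most damaged protein may stay insoluble, which would tend to understate your effect.

I would explain the result as sublimation-driven dehydration that, between 9 and 18 hours, reaches enough of the sampled muscle to unfold and aggregate its myofibrillar protein. Tryptophans become exposed or quenched, particles grow, and surface hydrophobicity probably rises. Slow freezing makes this worse through greater initial damage and easier vapour escape. Plot the changes against water loss, since that will transfer to stored fish better than hours in the dryer.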